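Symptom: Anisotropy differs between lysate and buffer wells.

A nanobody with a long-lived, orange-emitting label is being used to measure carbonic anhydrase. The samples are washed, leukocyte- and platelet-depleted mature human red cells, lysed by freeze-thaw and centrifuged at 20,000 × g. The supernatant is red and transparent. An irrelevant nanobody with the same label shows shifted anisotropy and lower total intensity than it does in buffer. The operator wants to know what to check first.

Action: Begin with the usual optical checks. In freeze-thaw lysates of nucleated cells, the first move would be nuclease digestion, because DNA and RNA remain in clear supernatant and can slow the probe. Mature red cells have no nucleus and very little RNA, and the leukocytes have been removed, so digestion has little to offer here.

Hemoglobin absorbs strongly in the range used by this kind of dye, which would explain the dim signal and make stray light more influential. Read lysate without probe in both polarization channels. Subtract those intensities from the corresponding sample channels before calculating anisotropy. Next, dilute the lysate while holding probe concentration fixed, and choose a dilution at which intensity approaches the buffer value and the target is still measurable. If the control remains shifted, test for nonspecific binding and consider the viscosity of the concentrated protein itself.

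Use the chosen dilution throughout, subtract the control nanobody's reading from each sample, and calibrate below saturation in a matched matrix. No enzyme step is needed.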